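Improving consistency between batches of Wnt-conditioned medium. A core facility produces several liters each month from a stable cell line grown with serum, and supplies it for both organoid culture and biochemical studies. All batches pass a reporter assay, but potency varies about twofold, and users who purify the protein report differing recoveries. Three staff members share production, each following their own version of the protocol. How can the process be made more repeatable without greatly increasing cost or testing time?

Start with one shared protocol and one reserved serum lot. Differences in cell density and harvest timing are the likeliest sources of your potency spread. Serum may also explain the differing recoveries, because its afamin and lipoproteins carry Wnt, and equally active batches can contain forms that purify differently.

Have the three staff watch each other once, then agree on a one-page method. Fix the counted seeding density, medium volume per flask area, harvest times, filter type and time to storage. A reasonable starting point for L cells is to harvest at four days, refeed, harvest three days later and pool both. Spin out debris and use a 0.22 µm PES filter.

Test two or three serum lots side by side for both activity and purification recovery, then reserve a year's supply of the best. Standardize heat inactivation, if you use it, and include unheated serum in that test. Heating at 56 °C can leave less Wnt3a bound to afamin and a greater share in large, apparently active assemblies, so it could change recovery without showing in your reporter assay. Use unheated serum if users need the afamin complex. Freeze a large, mycoplasma-tested cell bank, and thaw afresh about every ten passages to limit expression drift.

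Replace the pass/fail assay with four or five dilutions against a reference batch stored in single-use aliquots at −80 °C. This still fits on one plate and shows how much of the twofold spread is assay noise. Pool passing harvests into larger lots and label each with its relative potency, so organoid users can adjust their dose. Give purification users enough of one lot for a whole project.

To find the main culprit quickly, sort your old records by operator, serum lot, heat treatment and passage, and assay any retained samples together. Also give two purification users the same batch. If their recoveries differ, look at their methods first.

If recovery still varies between batches, consider an afamin co-expressing line in serum-free medium for the biochemists.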